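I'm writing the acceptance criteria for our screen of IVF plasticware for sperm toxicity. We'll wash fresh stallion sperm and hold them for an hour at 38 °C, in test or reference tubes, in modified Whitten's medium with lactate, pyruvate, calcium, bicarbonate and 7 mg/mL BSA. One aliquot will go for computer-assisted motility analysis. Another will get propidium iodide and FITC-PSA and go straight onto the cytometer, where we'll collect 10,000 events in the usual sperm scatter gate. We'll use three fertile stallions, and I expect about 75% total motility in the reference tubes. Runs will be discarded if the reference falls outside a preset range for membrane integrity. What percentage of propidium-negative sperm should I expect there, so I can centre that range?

With 75% total motility, my first thought is 80 to 85% propidium-negative, since swimming sperm have intact membranes and some immotile ones do too. That describes the whole tube, however. It carries over to a cytometer when live and dead cells are equally likely to be counted, as they roughly are in a well-dispersed sample in semen extender.

These sperm will be washed and held warm with bicarbonate, calcium and albumin. Those conditions promote the surface changes of capacitation, and I would expect stallion sperm to agglutinate head to head. It is chiefly living cells that respond, while dead ones tend to remain single. A clump will either fall outside the usual scatter gate or count as one event, so the gated population becomes enriched for dead sperm. Collecting 10,000 events only makes that biased figure precise.

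Could real death matter as much? An hour at 38 °C with lactate and pyruvate should be tolerable, and the expected motility would rule out extensive killing. FITC spillover is handled by ordinary compensation. Debris could inflate the negative fraction, but washed samples without milk or yolk should contain little.

The selective loss could be large. Starting with 80 live and 20 dead sperm, if three quarters of the live ones leave the gate, I read 50% negative. If nine tenths leave, I read about 29%. The motility analyser could still report a healthy sample, because it sees a different subset under different handling. Worse, a mildly toxic plastic that suppresses agglutination might score better than the reference.

My forecast is therefore roughly 40% propidium-negative, well below the motility, and a range centred on 80% would probably discard healthy runs. I would leave that figure provisional and set the actual limits from one reference-tube pilot with all three stallions, examining the same stained aliquots by fluorescence microscopy for live clumps and dead singles. If those appear, the gated percentage should not be reported as overall viability. I am fairly confident about the direction of the bias, but much less sure of its size.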